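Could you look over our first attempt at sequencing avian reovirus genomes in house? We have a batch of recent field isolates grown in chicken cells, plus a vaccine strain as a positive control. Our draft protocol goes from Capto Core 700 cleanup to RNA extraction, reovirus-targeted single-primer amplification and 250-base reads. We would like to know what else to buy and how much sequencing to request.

Libraries made this way from field isolates consist mostly of host reads, with typically just 1–5% coming from the virus. Large host RNAs probably slip past the resin, and the amplification copies host material too. Your vaccine control could look excellent regardless, because culture-adapted strains can yield far more viral reads.

Buy rRNA depletion reagents and make them part of every preparation. After two resin treatments, extract the unbound material and incubate the RNA with DNA probes complementary to chicken 18S, 28S and mitochondrial RNAs. Follow with RNase H, DNase I and bead purification. Only then make and amplify cDNA. You can usually expect a viral majority.

For 200× depth, request 200 × 23,500 / (read length × pass fraction × viral fraction) reads per sample. If two-thirds pass, that means 56,000 for plaque-purified isolates at 50%, or 280,000 for uncharacterized ones at a cautious 10%, plus a pooling margin. Support for these shares is limited, so measure yours in a small first run. After assembly, confirm coverage of all ten segments individually.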